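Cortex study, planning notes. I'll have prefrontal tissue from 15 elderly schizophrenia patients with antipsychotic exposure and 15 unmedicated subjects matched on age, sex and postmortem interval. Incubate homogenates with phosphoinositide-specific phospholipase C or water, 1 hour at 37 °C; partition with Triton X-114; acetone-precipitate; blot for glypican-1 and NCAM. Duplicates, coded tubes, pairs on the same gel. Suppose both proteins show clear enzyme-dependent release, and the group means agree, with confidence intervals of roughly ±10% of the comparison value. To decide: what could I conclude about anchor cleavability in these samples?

What does this assay actually show me? Phospholipase C removes the lipid from a susceptible GPI anchor, moving the protein from the detergent phase into the aqueous phase. The water control accounts for protein that was already soluble or was released by endogenous activity during the hour. Clear enzyme-dependent release means that the assay worked for both proteins. For NCAM, I should read the GPI-anchored 120 kDa band, since the larger isoforms are transmembrane.

Only the patients took antipsychotics, so could medication mislead me? If I had found a difference, I could not have separated drug from illness. To produce agreement, however, the drugs would have to offset an illness effect in both direction and size, for both proteins, to within about 10%. That is possible, but nothing here suggests it. A change in protein abundance would also largely drop out when I express release as a fraction of the total. Medication does not undermine the observation that these samples behave alike.

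I also wonder whether an hour's digestion reaches a plateau and hides a difference in rate. It could, but a substantial pool of resistant anchors, such as those with acylated inositol, would still remain in the detergent phase and lower the release. The endpoint therefore suits a question about how much can be cleaved.

I would conclude that glypican-1 and GPI-anchored NCAM are cleavable in both groups, and that the extent of release under these conditions is similar, with mean differences much beyond 10% unlikely. That is an informative negative result, arguing against a substantial cleavability defect for these two proteins in prefrontal tissue from these elderly, treated patients. It leaves open smaller differences and does not measure cleavage rates or shedding in life.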